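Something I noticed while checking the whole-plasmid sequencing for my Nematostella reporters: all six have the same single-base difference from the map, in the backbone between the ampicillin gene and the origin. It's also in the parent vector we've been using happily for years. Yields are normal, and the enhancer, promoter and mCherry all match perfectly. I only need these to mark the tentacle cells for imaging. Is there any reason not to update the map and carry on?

No, update the map and carry on. The difference is in the parent and all six reporters, so it is almost certainly an old map error or a harmless change the vector picked up long ago. It lies outside your expression cassette, and normal yields show that the plasmid replicates and selects properly.

Correct the parent map too, with a dated note, so nobody chases it again. There is no need to reclone or resequence before you inject.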